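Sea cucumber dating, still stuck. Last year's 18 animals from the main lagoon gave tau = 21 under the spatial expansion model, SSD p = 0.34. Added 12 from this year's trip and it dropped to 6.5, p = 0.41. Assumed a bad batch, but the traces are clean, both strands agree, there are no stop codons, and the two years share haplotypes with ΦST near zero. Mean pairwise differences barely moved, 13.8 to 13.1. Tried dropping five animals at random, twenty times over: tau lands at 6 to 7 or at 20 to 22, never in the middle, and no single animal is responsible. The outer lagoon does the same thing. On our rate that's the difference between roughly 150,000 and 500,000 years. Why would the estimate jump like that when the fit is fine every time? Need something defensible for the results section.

Your mismatch distribution very likely has two humps, near 6 and 21 differences. The model allows only one away from zero, so small sample changes flip which it follows. SSD can pass either way.

To confirm, overlay observed and fitted curves for each lagoon and both pooled, and check whether theta and M jump with tau. You can also fix tau from 2 to 30, refit the other parameters and plot SSD, looking for two dips.

Recurring humps could mean two expansions, secondary contact or old subdivision. Map the haplotype clusters and compare your curves with 1,000 simulations each of one and two expansions (SPLATCHE, possibly modified). Settling it will probably take nuclear loci.

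Keep all 30 animals and don't average. If both humps recur, write: "The spatial expansion model was not rejected, but subsampling gave tau of either 6 to 7 or 20 to 22, matching two mismatch peaks (roughly 150,000 and 500,000 years). These may reflect successive expansions, although the older could represent lineage divergence." Otherwise, report the timing as unresolved.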